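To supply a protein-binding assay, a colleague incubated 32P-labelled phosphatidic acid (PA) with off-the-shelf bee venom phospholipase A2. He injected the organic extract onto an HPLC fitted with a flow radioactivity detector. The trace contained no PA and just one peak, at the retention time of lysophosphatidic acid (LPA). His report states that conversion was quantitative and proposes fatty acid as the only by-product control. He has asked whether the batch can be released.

The batch should be held as crude LPA with fatty acid and possible monoglyceride. Commercial bee venom enzyme can remove phosphate from newly made LPA. The freed label partitions into the water, which he never injected, and the remaining monoglyceride gives no radioactive signal. A solitary peak is therefore compatible with both a reduced yield and a third lipid.

Contaminating phosphatase is the likely explanation, though it has not been isolated. Support is qualitative and rests on a fluorescent ether-linked PA analogue, so he must establish the extent for his own lot.

He should first sample a small digest over time, with an enzyme-free tube in parallel. Including PA labelled in the glycerol or sn-1 chain would let him follow products after phosphate loss. He should count the input and both layers, then chromatograph the aqueous layer to distinguish inorganic phosphate from LPA that escaped extraction.

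The fraction dephosphorylated is f = (phosphate counts with enzyme − phosphate counts without enzyme) / input counts. If all the PA went through LPA, the molar yields before extraction losses are 1 − f for LPA, f for monoglyceride and one for fatty acid.

Next comes the direct check on composition. He should develop a TLC plate in hexane/diethyl ether/acetic acid, about 60:40:1, because phospholipid solvents bunch neutral lipids at the front. Primuline staining beside monoglyceride, diglyceride and fatty acid standards will show what is present. Diglyceride would point to dephosphorylation of PA as well.

Accumulating monoglyceride calls for a shorter incubation, a smaller enzyme dose or cleaner enzyme. For binding work, he should then purify the LPA by preparative TLC and verify it by staining, as his proposed control ignores monoglyceride.

Finally, he should quantify recovered LPA by phosphate assay or as counts divided by the PA's decay-corrected specific activity, which the side reaction leaves unchanged. His original description of the mixture stands if both released phosphate and monoglyceride are negligible.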